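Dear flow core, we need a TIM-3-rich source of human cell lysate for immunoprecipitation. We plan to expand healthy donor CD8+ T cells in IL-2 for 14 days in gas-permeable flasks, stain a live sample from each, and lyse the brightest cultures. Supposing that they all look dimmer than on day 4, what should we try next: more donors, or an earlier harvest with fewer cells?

Thanks for asking ahead. You'd be judging the contents of a sealed compartment with a probe that only touches its exterior, and enclosed material reads as missing however plentiful it is. Hepatitis E neutralisation tests can have this problem: a membrane around the virus keeps antibodies off its capsid, and positive sera appear negative.

For you, the enclosure is the cell's own membrane, which lysis will remove. By day 14, these effectors hold much of their TIM-3 internally, and the total can have risen since day 4 despite a falling surface stain. You might discard your richest material.

Before changing donors or timing, compare surface and total protein at both ages. Keep your live stain, and save whole-cell lysates from equal cell numbers on days 4 and 14. Immunoblot them together, with unstimulated Jurkat cells as a negative control. If internal storage explains the dimness, the late band should hold up or strengthen. Choose the cultures for immunoprecipitation by that band.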